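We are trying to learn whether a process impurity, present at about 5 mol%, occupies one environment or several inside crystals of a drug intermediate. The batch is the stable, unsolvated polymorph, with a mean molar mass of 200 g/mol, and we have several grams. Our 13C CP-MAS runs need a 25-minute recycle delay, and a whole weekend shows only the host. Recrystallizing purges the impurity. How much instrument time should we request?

More time will hardly help at fewer than sixty scans a day. Instead, shorten the proton T1 by milling the dry powder with a paramagnetic salt. This can take T1 from over 1000 s to around 1 s, worth roughly thirtyfold in signal-to-noise, and nothing is dissolved.

1. Record a powder pattern and keep some untreated material.
2. Combine 200 mg of sample with 2.2 mg of anhydrous CuCl2, which is 1.6 mol%.
3. Ball-mill without solvent at 30 Hz for 30 minutes.
4. Repeat the pattern. New reflections, shifted peaks or an amorphous halo call for gentler milling of a fresh portion.
5. Measure T1 by saturation recovery, using logarithmically spaced delays from 0.01 to 30 s, plus a few far longer ones to expose poorly doped material.
6. Acquire overnight with a delay of 1.3 × T1.

These settings rest on little evidence, so let steps 4 and 5 decide whether they suit your compound. It could amorphize or react with copper. Confirm any site populations independently, since milling could alter them without changing the pattern.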